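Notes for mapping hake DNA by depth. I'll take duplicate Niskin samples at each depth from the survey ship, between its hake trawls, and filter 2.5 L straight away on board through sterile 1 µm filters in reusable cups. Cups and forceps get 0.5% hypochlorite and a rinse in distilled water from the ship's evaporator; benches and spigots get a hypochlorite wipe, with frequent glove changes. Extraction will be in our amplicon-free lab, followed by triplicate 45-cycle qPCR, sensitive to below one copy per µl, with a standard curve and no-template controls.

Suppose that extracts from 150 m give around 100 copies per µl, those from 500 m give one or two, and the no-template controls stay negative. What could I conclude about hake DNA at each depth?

Our qPCR responds to hake sequence however it reached the tube, so let's ask what we would see if the water at 500 m held none. We are filtering on a ship that lands hake, with slime and tissue on the deck, on clothing and potentially on the Niskins. Bleach helps, but the final rinse follows it, and that water is made from local seawater and piped through the same ship. We cannot assume it is DNA-free. The no-template controls meet none of this, so they would stay negative anyway.

How much carryover would matter? Assuming a 100 µl extract, one or two copies per µl is just 100–200 copies recovered per filter, which a speck of tissue could easily supply. Duplicates could share that background. The 150 m signal needs about 10,000 copies, and a general background that large should also appear at 500 m.

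We can therefore conclude that hake DNA is very probably present at 150 m and much scarcer, if present, at 500 m. The deep signal cannot be distinguished from contamination. We need shipboard blanks, passing both evaporator water and certified DNA-free water through the cleaned equipment, plus extraction blanks. We should call 500 m positive only if it clearly exceeds their range.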